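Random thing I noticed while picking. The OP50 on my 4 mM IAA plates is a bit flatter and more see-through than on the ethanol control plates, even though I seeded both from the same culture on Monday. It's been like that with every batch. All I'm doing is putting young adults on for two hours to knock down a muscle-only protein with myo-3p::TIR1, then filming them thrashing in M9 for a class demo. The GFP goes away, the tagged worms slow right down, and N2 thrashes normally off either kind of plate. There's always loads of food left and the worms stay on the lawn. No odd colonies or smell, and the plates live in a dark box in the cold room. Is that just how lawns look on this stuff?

Yes, that's normal. IAA at 4 mM slows OP50 growth, so the lawn comes up thinner and more translucent than on ethanol alone. Seeing it in every batch, with no odd colonies or smell, fits that well.

It won't matter for your demo. The worms have plenty of food for two hours, the GFP disappears, and N2 thrashes normally off both kinds of plate, so the lawn isn't what's slowing your tagged worms. Your storage is right too, and the plates should be good for about a month.

If you ever want thicker lawns, say for growing worms on auxin for several days, spin down the overnight culture and seed it at five to ten times the concentration. Dropping to 1 mM IAA also helps and is enough for many targets, though depletion may be slower. For the class, I'd keep the recipe you know works and just let the plates reach room temperature before the worms go on, since chilled worms are sluggish.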